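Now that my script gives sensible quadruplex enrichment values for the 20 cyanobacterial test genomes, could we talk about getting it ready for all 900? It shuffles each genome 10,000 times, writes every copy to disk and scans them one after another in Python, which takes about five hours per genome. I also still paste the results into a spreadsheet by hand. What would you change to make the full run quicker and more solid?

I'd first shuffle and scan in memory, keeping only the counts, and drop to 1,000 shuffles. That is ample for enrichment ratios, though empirical p-values bottom out near 0.001, so add shuffles where a call remains borderline after Benjamini-Hochberg correction.

Next, run one genome per core with multiprocessing or a cluster array. Fewer shuffles alone should cut 4,500 hours to about 450, or roughly 28 hours on 16 cores. If you need more speed, profile it and compile the slow step.

If you shuffle genome-wide, add a run preserving dinucleotides within 1-kb windows and base enrichment claims on that. Global shuffling erases G-rich patches, which can inflate enrichment, especially at low GC. The best window size is uncertain, so check 200 bp too.

Have each job save its accession, seed, settings and counts on completion, then merge these automatically into one CSV. Snakemake handles this well and resumes after failures. Before launching, rerun your 20 test genomes, expecting identical observed counts and, with your original shuffle, enrichment within sampling noise.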